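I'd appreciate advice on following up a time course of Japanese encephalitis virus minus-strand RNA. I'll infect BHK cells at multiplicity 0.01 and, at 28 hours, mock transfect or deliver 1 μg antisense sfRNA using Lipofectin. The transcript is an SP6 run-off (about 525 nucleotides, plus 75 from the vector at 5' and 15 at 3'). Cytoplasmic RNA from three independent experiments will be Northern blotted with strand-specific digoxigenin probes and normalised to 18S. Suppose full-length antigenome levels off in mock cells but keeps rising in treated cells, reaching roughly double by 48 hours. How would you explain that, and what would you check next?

The natural explanation is that sfRNA, which accumulates late in infection, helps restrain minus-strand synthesis. Antisense RNA would pair with it and relieve that restraint, allowing antigenome to keep accumulating when it would otherwise plateau.

One thing to consider is whether the transcript, with its vector sequences, could generate signal by acting as a primer. A Northern blot has no reverse transcription or amplification step, so this would have to happen inside the cells. The antisense portion can pair with the genome's 3' end, but extension needs a paired 3' terminus, and your 15 vector nucleotides would leave an unpaired tail that works against priming. The 75 at the 5' end cannot be extended. The viral polymerase also normally starts without a primer, within sheltered membrane compartments. Your minus-strand probe could detect the input transcript if their sequences overlap, but at about 615 nucleotides it runs far below the 11 kb antigenome. The vector sequences are therefore no credible source of the doubling, and I would not remake the construct.

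I would read the result as a real increase in antigenome, with relief of sfRNA inhibition as the working explanation. To develop that mechanism, first compare an unrelated RNA of similar length and dose, to establish sequence specificity. Then transfect sense sfRNA, which should lower antigenome or bring the plateau forward, and titrate both RNAs. Reprobe for genome and sfRNA, and measure infectious titre and the fraction of cells infected, since at multiplicity 0.01 that will tell you whether the gain is per cell or reflects further spread. Opposite, dose-dependent effects of sense and antisense, with the unrelated RNA matching mock, would make a good case that sfRNA limits minus-strand accumulation.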